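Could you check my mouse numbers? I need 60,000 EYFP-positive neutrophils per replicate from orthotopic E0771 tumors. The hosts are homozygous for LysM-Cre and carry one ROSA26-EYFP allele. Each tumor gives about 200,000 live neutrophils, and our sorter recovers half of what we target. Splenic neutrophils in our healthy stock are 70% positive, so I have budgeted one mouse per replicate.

Budget three. Tumor labeling can fall far below splenic labeling, even in Cre homozygotes. Assume about 20% for tumor neutrophils, compared with half for tumor monocytes, macrophages and CD11b+ dendritic cells. That gives 200,000 × 0.2 × 0.5 = 20,000 cells per mouse.

These fractions come from one model and reports vary, so pilot your endpoint first. Gate neutrophils by surface markers, then read EYFP against a Cre-negative tumor-bearing host. Include blood and lung, expecting better labeling in lung neutrophils and nearly complete labeling in alveolar macrophages. Recalculate with your measured tumor fraction.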